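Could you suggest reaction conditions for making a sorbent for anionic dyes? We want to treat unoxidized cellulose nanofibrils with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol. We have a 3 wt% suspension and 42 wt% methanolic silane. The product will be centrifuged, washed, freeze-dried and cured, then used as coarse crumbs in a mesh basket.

Most people would worry that dried fibrils redisperse poorly, but crumbs in a basket don't need to redisperse.

I would choose the conditions around the fact that your wash comes ahead of the step that makes the treatment permanent. A wash removes whatever is loosely held, including material you meant to fix later. Conditions designed to keep a reagent from reacting early can therefore ensure that it goes down the drain.

Standard silane recipes do just that sort of thing: they hold the bath at pH 4 to stabilize silanols and leave fixation to the oven. With this silane and your workup, pH 4 leaves only traces, even from a large excess, probably because condensation is too slow. You would be testing nearly bare cellulose and might reject cationic fibrils as a poor sorbent.

React at pH 8 instead. For each gram of dry cellulose, stir 33 g of suspension with 133 mL methanol for 30 minutes. Separately, add 83 mL of silane solution to 333 mL water, adjust to pH 8 with dilute sodium hydroxide, and stir for two hours. Combine, recheck the pH, and stir for 24 hours without heating. Wash with water, freeze-dry, and cure, starting at 110 °C for an hour. Expect some particles around 10 µm, presumably self-condensed silane. Before testing any dye, wash a portion with ethanol and confirm that its zeta potential is positive where untreated fibrils are negative.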